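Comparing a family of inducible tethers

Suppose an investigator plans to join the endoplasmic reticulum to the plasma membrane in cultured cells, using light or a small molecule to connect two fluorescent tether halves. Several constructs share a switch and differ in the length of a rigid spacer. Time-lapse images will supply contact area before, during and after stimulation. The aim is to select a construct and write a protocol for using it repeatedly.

Recovery curves reflect the whole construct, so a shared switch cannot guarantee shared timing. In U2OS cells with iLID/SspB or abscisic acid switches, going from zero to nine helical repeats per half makes contacts develop faster, cover more area and recede more slowly, with more present at the final time point. There, omit the spacer for reversibility, and use nine repeats to admit Kv2.1 or activated STIM1. Other cells, anchors and switches need not follow this pattern.

Before adopting one protocol, record unstimulated membrane fluorescence and cycle the shortest and longest constructs identically. Follow recovery, without reactivation, for at least five half-times of the slower. Fit the area fraction as A(t) = P + (A_peak − P)exp(−kt), with free plateau P. Compare half-times, ln2/k, and residual fractions above baseline A₀, (P − A₀)/(A_peak − A₀), both overall and at matched fluorescence.

Agreement in both comparisons justifies one protocol. Agreement only after matching calls for expression control. Otherwise, calibrate separate rests, verify baseline before restimulation, and select the best-recovering construct that accommodates the protein of interest.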